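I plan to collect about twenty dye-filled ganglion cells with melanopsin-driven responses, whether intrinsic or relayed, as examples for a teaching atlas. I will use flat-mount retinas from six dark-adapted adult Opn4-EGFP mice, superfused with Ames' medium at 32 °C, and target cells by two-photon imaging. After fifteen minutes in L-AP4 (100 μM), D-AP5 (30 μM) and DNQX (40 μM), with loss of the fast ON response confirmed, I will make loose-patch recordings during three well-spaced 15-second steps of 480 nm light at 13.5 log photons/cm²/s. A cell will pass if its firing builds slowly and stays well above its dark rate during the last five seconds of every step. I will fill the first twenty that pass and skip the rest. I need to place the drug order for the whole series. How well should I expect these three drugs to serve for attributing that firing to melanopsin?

What I need to exclude is rod or cone drive masquerading as a slow melanopsin response. The 480 nm step will excite all three pigments' pathways, so wavelength does little to separate them, and the attribution rests on the block and the time course.

L-AP4 at 100 μM should saturate mGluR6 and hold ON bipolar cells unresponsive to light. DNQX blocks transmission to OFF bipolar cells and, with D-AP5, bipolar output onto ganglion and amacrine cells. The ON pathway is therefore interrupted at two successive synapses. Poor penetration into a flat mount is possible, but I am confirming loss of the fast ON response, so I am not simply trusting the fifteen minutes.

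That check says less about the OFF pathway, and DNQX is competitive, so a little transmission might survive. I would expect it to appear mainly as firing at light offset. To pass my criterion, it would have to produce slowly building disinhibition through largely blocked synapses and hold firing well above the dark rate from ten to fifteen seconds, three times over. That seems remote. Spontaneous drift or bursting is similarly unlikely to line up with every step.

Gap junctions remain open, so a cell could inherit its response from a coupled melanopsin cell. That would matter if I were claiming intrinsic photosensitivity, but relayed responses qualify for the atlas. Rod and cone signals still need a glutamatergic synapse to leave the outer retina, so coupling gives them no way around the block. A gap junction blocker would only risk harming the tissue and removing responses I want, and inhibitory blockers would add little to the attribution.

Two-photon targeting may partly adapt the cells, and weakly responding types may fail my threshold. Some strongly driven M1 cells may also stop spiking through depolarization block. These effects would cost me candidates without creating false passes, and I want twenty examples, with no claim about their proportions.

I am confident that these three drugs will serve well for this purpose. I will order L-AP4, D-AP5 and DNQX for the whole series and use them as planned.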